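Including the test nutrient in a preculture can undo a genetic experiment. Bacteria evolved to use it should stop growing on it once their key mutation is reversed. Yet some cultures grow, probably because new compensating mutants multiplied beforehand, and the mutation looks unnecessary.

Similarly, dividing T cells that express an integrated viral reporter are probably outgrown by those carrying silent copies. Counting copies after a week can therefore hide the effect of a drug that both reduces integration and silences the reporter. In both cases, growth changes which cells get measured.

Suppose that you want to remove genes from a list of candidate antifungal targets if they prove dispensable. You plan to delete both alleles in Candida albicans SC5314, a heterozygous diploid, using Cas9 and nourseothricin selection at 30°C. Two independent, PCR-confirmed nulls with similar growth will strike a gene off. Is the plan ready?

Recovery after transformation is your preculture, admitting only cells that tolerate the deletion. In this yeast, every null can carry chromosome-scale loss of heterozygosity (LOH), possibly because it permits survival. Matching clones then establish neither dispensability nor the cause of their phenotype, and a good target could be discarded. Earlier sampling won't help if survival itself is the filter, so add these steps.

1. Sequence the immediate parent, every null and same-method control edits, including single-allele deletions.
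2. Plot allele fractions at the parent's heterozygous sites. Runs shifting from 0.5 to 0 or 1 mark LOH.
3. Suspect selection if only nulls show it, and the procedure if controls show it equally.
4. If all nulls carry large tracts, keep the target listed. Shut off a covering copy in a verified heterozygous background, and sequence any survivors.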